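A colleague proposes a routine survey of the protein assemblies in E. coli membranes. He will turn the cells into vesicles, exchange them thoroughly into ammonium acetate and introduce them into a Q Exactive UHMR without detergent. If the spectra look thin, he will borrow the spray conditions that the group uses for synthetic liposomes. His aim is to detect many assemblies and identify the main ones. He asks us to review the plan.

Most people would begin as he does, by clearing out every trace of glycerol and keeping a strong supercharger in reserve. That passes over a simple gain. At identical settings, E. coli vesicles yield markedly more protein species with 5% glycerol than with none. I recommend the following revision.

First, make the vesicles by nitrogen cavitation at about 750 psi for 20 minutes on ice, collect them and exchange them into 500 mM ammonium acetate.

Second, bring the final sample to 5% (v/v) glycerol and about 300 μg/mL protein, still in 500 mM ammonium acetate. This is the change that matters most. A 50% glycerol stock in the same buffer should make up one tenth of the final volume, and no desalting should follow.

Third, load an uncoated emitter with a 4–5 μm opening and apply 1.2–1.5 kV through a platinum wire.

Fourth, record surveys with −160 V desolvation, 300 °C and just 5 V in the collision cell. In-source activation will deliver complexes of up to several hundred kilodaltons.

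Fifth, isolate and fragment the species of interest. Identification is practical up to roughly 200 kDa, while the largest may remain unnamed. The spray can run for more than two hours, although glycerol may not be the reason for that.

He should expect abundant or easily ionized peripheral and normally soluble proteins, together with the BAM complex. Deeply embedded OmpA goes unseen even though it is more plentiful than BAM, so a missing peak must not be reported as a missing protein.

The liposome additive remains an option. If an embedded target stays hidden, he can divide one preparation between 5% glycerol and 0.1% (v/v) 3-nitrobenzyl alcohol, match the emitters and settings, and compare target signal, oligomer integrity and spray lifetime. For the survey itself, I approve the plan with 5% glycerol added.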